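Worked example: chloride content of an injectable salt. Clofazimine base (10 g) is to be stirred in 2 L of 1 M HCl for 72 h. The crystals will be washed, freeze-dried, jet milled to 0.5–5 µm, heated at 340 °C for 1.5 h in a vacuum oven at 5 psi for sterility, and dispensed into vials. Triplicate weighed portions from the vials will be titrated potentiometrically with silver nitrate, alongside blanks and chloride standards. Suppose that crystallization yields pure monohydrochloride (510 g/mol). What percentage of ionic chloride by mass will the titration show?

Intact monohydrochloride contains one ionic chloride per formula unit, giving 35.45/510, or 6.95% by mass. The two chlorines bonded to aromatic rings do not titrate. That figure applies only if the salt survives processing.

Jet milling may disorder crystal surfaces, but this would barely change their chloride content. Heating is a much larger problem. Clofazimine base melts at roughly 210–220 °C, and an organic hydrochloride of this kind cannot be expected to withstand 340 °C for 90 minutes. Proton transfer back to chloride releases HCl, which the vacuum oven removes, while the organic portion decomposes. Losing just a tenth of the HCl would lower the result to about 6.3%, and much greater loss is likely. Decomposition might release some ring chlorine as chloride, but would not restore the salt. Blanks and standards would still look correct.

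The titration will most likely show well below 6.95%, possibly close to zero, on a degraded residue, and no exact value can be calculated. The temperature may be a unit error, since 340 °F is about 171 °C, a conventional dry-heat setting. Correct it before proceeding, and confirm stability by comparing chloride, HPLC purity and powder diffraction before and after sterilization.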